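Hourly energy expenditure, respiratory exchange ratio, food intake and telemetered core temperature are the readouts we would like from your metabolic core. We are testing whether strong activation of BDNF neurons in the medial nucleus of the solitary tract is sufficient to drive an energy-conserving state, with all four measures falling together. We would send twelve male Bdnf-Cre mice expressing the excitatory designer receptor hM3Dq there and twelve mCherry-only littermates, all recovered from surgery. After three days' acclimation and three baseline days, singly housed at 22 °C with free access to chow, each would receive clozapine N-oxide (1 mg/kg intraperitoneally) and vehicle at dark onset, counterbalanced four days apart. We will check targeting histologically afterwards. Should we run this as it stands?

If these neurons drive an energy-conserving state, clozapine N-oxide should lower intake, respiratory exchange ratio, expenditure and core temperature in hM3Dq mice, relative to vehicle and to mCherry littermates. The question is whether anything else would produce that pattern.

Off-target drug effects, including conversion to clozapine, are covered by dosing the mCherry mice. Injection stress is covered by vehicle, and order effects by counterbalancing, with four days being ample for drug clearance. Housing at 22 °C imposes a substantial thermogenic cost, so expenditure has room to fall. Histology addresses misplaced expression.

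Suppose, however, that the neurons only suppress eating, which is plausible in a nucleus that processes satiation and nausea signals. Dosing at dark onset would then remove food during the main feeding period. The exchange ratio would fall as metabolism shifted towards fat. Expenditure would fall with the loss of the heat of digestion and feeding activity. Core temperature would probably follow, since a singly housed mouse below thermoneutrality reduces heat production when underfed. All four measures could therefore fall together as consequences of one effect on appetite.

Even that chain of events, though, would begin with the activated neurons and end in the state the investigators have defined. Their claim is one of sufficiency, with lower food intake listed among its features, and it leaves open the route by which expenditure and temperature fall. A contribution from reduced eating would therefore help explain a positive result without making it false. The alternatives that would make it false are the drug itself, the injection and expression in the wrong place, and each already has its control.

The wording of the aim also settles the choice of 1 mg/kg. Driving the neurons hard might suppress metabolism generally, which would be awkward for someone trying to isolate satiety or fuel selection. These investigators want to know precisely whether hard driving causes such suppression, and they are recording expenditure and core temperature directly. The hourly traces will let them report how deep the response is, how long it lasts and whether the four declines overlap.

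The experiment can go ahead unchanged. If all four measures fall after clozapine N-oxide in correctly targeted hM3Dq mice, relative to vehicle and beyond any change in the mCherry group, the hypothesis is supported at this dose and housing temperature.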